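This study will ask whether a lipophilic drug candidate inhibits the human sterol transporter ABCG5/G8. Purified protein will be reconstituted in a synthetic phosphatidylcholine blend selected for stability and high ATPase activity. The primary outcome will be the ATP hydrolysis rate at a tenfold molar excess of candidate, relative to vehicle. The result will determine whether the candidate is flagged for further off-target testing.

The blend was selected for protein activity, which does not show that it allows inhibition to be detected. With the bacterial transporter MsbA, a tenfold excess of G907 inhibits in POPE/POPG, while DMPC/DMPA supports activity but requires roughly 300-fold for substantial inhibition. That gap cannot be assumed for another protein and compound, so we will test for it before interpreting a negative result.

Protein will be reconstituted in the synthetic blend and in a cholesterol-containing mixture approximating its native membrane. Each will receive vehicle and 10-, 100- and 300-fold molar excesses of candidate. Lipid-to-protein ratio, temperature and preincubation time will be identical. Fractional inhibition will be calculated as one minus the ratio of treated rate to vehicle rate, separately for each membrane.

Absence of inhibition in both will prompt verification of the compound and assay. Low-dose inhibition in both will justify retaining the synthetic blend. If the native-like membrane responds at a markedly lower dose, it will replace the blend for the primary outcome and the flagging decision.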